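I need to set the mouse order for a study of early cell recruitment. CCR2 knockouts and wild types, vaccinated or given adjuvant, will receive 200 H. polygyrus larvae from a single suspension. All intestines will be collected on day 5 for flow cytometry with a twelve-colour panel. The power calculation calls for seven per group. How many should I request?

Variation between larval batches might ordinarily argue for extra replicates, but one suspension serves everyone here.

I do notice that hosts with few monocytes are meeting a tissue-damaging infection, which can wipe out a group before measurement. Unvaccinated CCR2 knockouts can die with intestinal bleeding when larvae re-enter the lumen on days 7–9, although vaccinated ones survive. A late worm count could thus lose its knockout controls.

That loss requires mice still to be on study when the larvae emerge, and mine will all have been collected on day 5. Nor does my question about recruitment need any later sample. I will request 28 mice, seven per group, and run the ordinary two-way analysis with its interaction term.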